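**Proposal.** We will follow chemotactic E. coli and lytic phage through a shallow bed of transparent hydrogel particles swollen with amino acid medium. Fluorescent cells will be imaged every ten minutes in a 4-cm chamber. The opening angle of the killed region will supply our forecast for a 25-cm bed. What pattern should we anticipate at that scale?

**Review.** Scaling up by angle assumes that a pattern keeps its shape as it grows. That can fail when the pattern gradually rewrites the conditions guiding it, since a small version never lasts long enough to show the consequences.

Here the killed region retains attractant that living cells remove elsewhere. The resulting sideways gradient should draw the flanks inward, making your forecast too wide. In soft agar, this turns a straight-edged wedge into a closed gap, with a narrow infection carried onward by the front. I would suspect closure in your bed too, but its pores may change the distance, and phage transport can fail where migration is hindered.

Please observe the full 25-cm bed, protected from evaporation, for two days or as long as crossing takes. Track the gap at the leading edge, and describe the pattern as stable only when its width stops changing and the infection advances as fast as the bacteria.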